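Does a colony grown from a ground-up lymph node prove that a bacterium entered its immune tissue? It does not, because bacteria also lodge in the capsule and attached vessels, where rinsing is unlikely to clear them. Homogenizing any specimen erases the distinction between its edge and its interior.

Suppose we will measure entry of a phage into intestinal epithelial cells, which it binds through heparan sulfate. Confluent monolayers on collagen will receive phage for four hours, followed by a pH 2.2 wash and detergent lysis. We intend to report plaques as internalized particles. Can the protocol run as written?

Here too, location is deduced after the specimen has been destroyed, so peripheral material can pass as internal.

| Lymph node | Monolayer |
|---|---|
| Immune tissue | Cell interior |
| Bacteria in the capsule | Phage on surface receptors |
| Excess colonies | Excess plaques |

Any infectious phage remaining outside will make the cells seem more permissive than they are. Nodes need sectioning to settle location, but a monolayer's surface is accessible to a competitor.

With a polysialic acid-binding phage, acid can leave particles attached while damaging cells, and proteases inactivate only some. Excess soluble polysialic acid displaces them gently. That is grounds to suspect the planned wash, although this pair needs its own validation.

Try soluble heparan sulfate, borrowing the polysialic acid schedule as a starting point: 1 mg/mL, three five-minute incubations at 37 °C, and five PBS washes. Cells loaded at 4 °C to prevent entry should strip to background and keep their shape. If they do, proceed, subtracting the titer of identically treated, unlysed cells in every assay.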